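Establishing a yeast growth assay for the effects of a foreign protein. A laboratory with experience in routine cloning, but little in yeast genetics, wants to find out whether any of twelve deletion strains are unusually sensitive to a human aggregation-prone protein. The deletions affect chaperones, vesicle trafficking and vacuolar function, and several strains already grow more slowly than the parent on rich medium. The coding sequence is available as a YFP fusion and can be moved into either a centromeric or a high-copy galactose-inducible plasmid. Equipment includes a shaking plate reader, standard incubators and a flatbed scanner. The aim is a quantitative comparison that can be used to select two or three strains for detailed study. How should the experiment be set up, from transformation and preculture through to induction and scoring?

Use liquid growth curves to compare each strain expressing the fusion with the same strain expressing YFP alone, which accounts for existing growth defects. Begin with the centromeric plasmid because its copy number varies less. Pilot it in the parent, aiming for about 10 to 30% inhibition so that greater sensitivity remains measurable, and move to high copy if neither parent nor deletions respond.

Transform all thirteen strains by the lithium acetate/PEG method, using 200 to 500 ng of plasmid. Select on synthetic dropout medium with 2% glucose, which represses expression, for two to three days at 30°C. Shorten the heat shock for temperature-sensitive mutants. Take four independent transformants per combination and maintain selection throughout.

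Preculture overnight in 2% raffinose to relieve repression, then dilute and regrow to log phase, starting slow strains earlier. Inoculate 150 to 200 µl cultures at an OD600 of 0.05 in 2% galactose, with matching glucose controls. Filter-sterilise the raffinose and galactose. Read every 15 minutes for 48 to 72 hours at 30°C with shaking, filling the edge wells with medium and including the parent on every plate. Repeat on three days.

Calculate the maximum exponential growth rate, divide the fusion value by the YFP value, and compare each deletion's log ratio with the parent's using Dunnett's test, with days as replicates. Area under the curve is a useful second measure when lag or yield changes. Inspect the raw curves too, because a strain that barely grows on galactose gives an unreliable ratio. Retest such strains alongside the parent in raffinose plus galactose, or with an estradiol-inducible system.

Confirm candidates by spotting fivefold dilutions on glucose and galactose and scanning after two to four days, which also suits strains that clump. Check fusion levels by western and aggregation by microscopy, if available, after about six hours of induction. Choose two or three strains that are sensitive in both assays, and verify that restoring the deleted gene rescues them.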